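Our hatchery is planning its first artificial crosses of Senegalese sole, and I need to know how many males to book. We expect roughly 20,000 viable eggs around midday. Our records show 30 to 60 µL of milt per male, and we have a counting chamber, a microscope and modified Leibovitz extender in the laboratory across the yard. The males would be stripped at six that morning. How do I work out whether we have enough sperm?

Most people would strip into a dry syringe, discard anything watery, dilute in the laboratory and calculate from the cell count. However, your supply depends on motile cells, and that routine loses them before you count. Urine is practically unavoidable in sole milt and seems to trigger sperm prematurely, so damage builds during the walk across the yard. Discarding watery portions shrinks the supply further. The most useful change is to collect directly into extender.

1. Strip as close to egg collection as possible, because even well-handled sperm declines within six hours.
2. Before lifting each male, fill a 1 mL syringe with 120 µL of extender, four times your low-end yield. Leave no air at the tip and record the reading.
3. Massage the testes gently and repeatedly, then press along the ducts. Take each drop into the extender as it emerges, including the first and any containing urine. Mix gently.
4. Subtract 120 µL from the total to find the milt volume, checking tiny yields by pipette. Add extender until it totals four times that volume.
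5. Keep the tubes over ice, then at 4°C.
6. Shortly before use, activate 1 µL in about 20 µL of seawater and score at 30 seconds, in triplicate. Reject samples that barely move, and count the sperm concentration in the remaining diluted samples.
7. For each tube, calculate motile sperm as diluted volume × diluted concentration × motile fraction.

A working target is 1,600 motile sperm per viable egg, or 32 million for your batch. That ratio rests on limited evidence with fresh gametes, so allow a margin and check fertilisation in an egg subsample. Preloading is known to help motility, while a direct fertility benefit remains unproven.

To book males, divide 32 million by the average motile yield from a practice stripping done this way, then add reserves.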